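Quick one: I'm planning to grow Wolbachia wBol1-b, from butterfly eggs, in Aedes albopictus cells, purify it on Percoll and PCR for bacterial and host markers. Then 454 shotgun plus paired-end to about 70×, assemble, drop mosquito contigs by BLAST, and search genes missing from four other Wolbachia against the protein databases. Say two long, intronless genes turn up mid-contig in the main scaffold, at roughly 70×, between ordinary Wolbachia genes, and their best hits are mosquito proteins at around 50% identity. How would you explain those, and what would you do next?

Shotgun coverage tracks how abundant each DNA is in the prep. After Percoll enrichment, any leftover mosquito nuclear DNA is spread across a genome roughly a thousand times larger than Wolbachia's, so a single-copy host gene should get very few reads. It would also be essentially identical to the Aedes albopictus sequence, and usually very similar to its Aedes aegypti counterpart.

With mosquito cells as the host, it is natural to wonder whether their DNA has been misassembled into the scaffold, but your genes don't fit that. A host repeat might reach 70×, but it would be unlikely to match the bacterial depth, join cleanly to Wolbachia sequence on both sides and also be only 50% identical to mosquito proteins. The lack of introns fits a bacterial location too.

I would read these as real Wolbachia genes, best explained by horizontal transfer between an insect lineage and the symbiont. That much divergence points to an old event or an unsampled partner, far removed from your cell culture.

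Next, collect homologues widely from insects, other eukaryotes and bacteria, and build a tree for each protein, since a best hit doesn't give the direction of transfer. Wolbachia sequences nested among eukaryotic ones would support acquisition by the bacterium, while mosquito sequences nested among bacterial ones would support the reverse. Then annotate the domains, survey related strains to date the event, and use RT-PCR to see whether the genes are transcribed.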